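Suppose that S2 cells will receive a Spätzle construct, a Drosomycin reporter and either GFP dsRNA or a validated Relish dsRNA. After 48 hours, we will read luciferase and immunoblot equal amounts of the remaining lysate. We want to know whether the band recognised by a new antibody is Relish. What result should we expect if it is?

The design removes a protein that may serve two pathways. That misleads when a lost response is attributed to just one of them. In S2 cells, Spätzle-induced Drosomycin activity can require Relish as well as Dorsal, so a fall can falsely suggest Imd signalling. Findings vary among laboratories, and anyone assigning pathways should check their stock against upstream knockdowns of MyD88 and Imd.

Our question, however, concerns the identity of a band. Luciferase may well fall, but Relish is depleted whichever pathways use it. Run the ordinary comparison with a loading control, and expect a true Relish band to weaken in the Relish dsRNA lane.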